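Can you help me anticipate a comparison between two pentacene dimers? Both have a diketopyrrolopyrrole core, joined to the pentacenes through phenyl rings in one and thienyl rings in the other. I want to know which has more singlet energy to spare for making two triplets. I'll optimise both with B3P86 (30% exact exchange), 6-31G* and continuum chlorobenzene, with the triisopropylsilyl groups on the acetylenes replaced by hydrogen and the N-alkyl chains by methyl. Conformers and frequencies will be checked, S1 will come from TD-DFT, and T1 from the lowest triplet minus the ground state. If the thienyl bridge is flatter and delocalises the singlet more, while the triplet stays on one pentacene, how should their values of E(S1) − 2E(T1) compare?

Let's write down what our number responds to. The difference between the dimers is the change in S1 minus twice the change in T1. If the triplet stays on one pentacene, it sees almost the same surroundings in both molecules, so the second term is small. A flatter thienyl bridge that spreads the singlet lowers S1. If that extra delocalisation were absent, we would expect nearly equal values.

Could trimming create or hide the gap? Replacing the silyl groups with hydrogen can shift pentacene excitation energies by roughly several hundredths to a tenth of an eV, and any triplet error counts twice. However, we keep the conjugated acetylenes and make the same change in both dimers, so most of that shift cancels. N-methyl also retains the nearby steric contact that twists phenyl more than thienyl. To reverse the order, trimming would have to affect the two dimers differently by as much as the bridge does, which is unlikely. It matters more for whether either absolute value lies just above or below zero.

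Could the singlet be low for an artificial reason? TD-DFT can overstabilise states with charge-transfer character, especially in the better-conjugated molecule. Using 30% exact exchange moderates this, and the remaining error would more likely exaggerate the gap than reverse it. Transition orbitals and spin densities will show us whether we have the singlet and triplet we assumed.

So we expect E(S1) − 2E(T1) to be smaller for the thienyl dimer, by about the amount its singlet is lowered, perhaps 0.05–0.2 eV as a rough estimate. The phenyl dimer has more energy to spare, or the smaller deficit if both values come out negative. That ranks their driving forces, while their fission rates will also depend on electronic coupling.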